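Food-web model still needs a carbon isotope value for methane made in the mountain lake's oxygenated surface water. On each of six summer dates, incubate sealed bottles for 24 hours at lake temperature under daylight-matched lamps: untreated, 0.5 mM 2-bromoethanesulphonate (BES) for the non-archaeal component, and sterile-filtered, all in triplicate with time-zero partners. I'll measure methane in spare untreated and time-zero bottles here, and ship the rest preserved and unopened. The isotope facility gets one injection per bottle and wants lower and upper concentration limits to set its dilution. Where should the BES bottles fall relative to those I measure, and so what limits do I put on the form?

If BES only removed archaeal production, its bottles would sit at or below the untreated ones, and above time zero provided the remaining production exceeded oxidation. Your spares would then roughly bracket them. That ordering depends on BES doing nothing else, which is uncertain in oxygenated surface water. Archaea may contribute little there, and much of the methane may come from bacteria and phytoplankton processing methylated compounds.

For those organisms, 0.5 mM BES is a large addition of an organic sulphur compound. It supplies about 12 mg of carbon per litre, probably more than the whole dissolved organic pool of a clear mountain lake. It could be metabolized, stress cells into releasing methane precursors, or interfere with methane oxidation. Any of these could leave more methane in the BES bottles than in the untreated ones. Such an increase is only a risk, but nothing you plan to measure would exclude it or indicate its size, so a safety factor would be a guess. With one injection per bottle, exceeding the range could cost all three replicates of the treatment your model depends on.

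The lower limit has a similar gap. Filtration can strip dissolved methane, so the sterile bottles may fall below unfiltered time-zero water, although measuring their own filtered time-zero partners covers that. Oxidation could take untreated bottles below their starting value, but your existing spares will show it. Sealing and preservation should keep changes during shipping small.

The BES bottles therefore cannot be placed in advance. Add a spare BES bottle on each of the six dates, incubate and preserve it with the others, and measure it locally before completing the form, making sure your time-zero spares include a filtered one. If BES falls within the other readings, use their lowest and highest values with the facility's usual margin. If it falls outside, extend the limits to include it, or list the BES bottles separately if one dilution cannot cover the span.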